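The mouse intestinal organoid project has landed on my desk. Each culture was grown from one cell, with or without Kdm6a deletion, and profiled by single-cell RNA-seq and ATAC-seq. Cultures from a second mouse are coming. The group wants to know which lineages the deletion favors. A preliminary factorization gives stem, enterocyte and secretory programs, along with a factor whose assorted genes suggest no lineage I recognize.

These counts are snapshots of individual cells, which NMF approximates with a few additive factors. If deletion lets each cell express a different handful of normally silent genes, one factor may absorb them all. Calling it a lineage would invent uniformity, while deleting it would hide heterogeneity.

I'll fit both genotypes together, scale usages to sum to one per cell, and check that this factor rises with deletion while others cover baseline identity.

For every factor, I'll select the top 20 genes and top 5% of cells with nonzero usage. Across 200 draws of up to 100 cells, I'll calculate median cell-cell and gene-gene Pearson correlations, using the enterocyte program as my coherent benchmark. Repeating the gene calculation in equally sampled usage bins will show whether incoherence persists at the top.

For clones with at least 20 cells, dispersion is median distance to the centroid in 30 principal components. I need its Spearman correlation with median usage.

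The null matters most. I'll independently permute 1,500 variable genes plus the factor's top 50 across cells and refit at the same rank, for 30 shuffles. Each null factor gets a similarity and a correlation with observed dispersion. Then P = (1 + null values at least as extreme)/(1 + null factors), counting lower similarities and higher correlations.

Shuffling cannot exclude depth effects, so I'll also match depth and analyze deleted clones separately. For independent support, I'll correlate every factor's clone usage with median ATAC entropy across cells at well-detected regulatory peaks. The second mouse must reproduce these properties, though its genes may differ.

Agreement earns the label "signature-poor axis of transcriptional variability." Tracking quality makes it technical, and anything else stays unresolved. The evidence comes from one regulator in pancreatic cancer lines, so my own controls must establish whether it applies to organoids.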